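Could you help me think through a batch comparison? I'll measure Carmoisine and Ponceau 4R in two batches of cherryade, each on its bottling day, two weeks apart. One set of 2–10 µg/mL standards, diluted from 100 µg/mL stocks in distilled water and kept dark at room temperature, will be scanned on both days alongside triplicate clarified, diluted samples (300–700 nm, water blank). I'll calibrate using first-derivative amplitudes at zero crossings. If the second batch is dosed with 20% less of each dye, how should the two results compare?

The main thing that could differ between your two days, apart from the drink, is the age of the standards. If they faded, the second calibration would be shallower and the second batch would read high. A 2% loss would move the batch ratio from 0.80 to about 0.82, and a 5% loss to 0.84. Hiding the difference entirely would take a 20% loss, or about 1.6% per day.

That is much faster than these dyes should fade. Both are sulfonated azo dyes that tolerate months in drinks, and their main enemies are light, reducing agents and microbial reduction. Clean distilled water in the dark offers little of these, so my rough expectation is a loss of no more than 1–2% over a fortnight, with evaporation similarly small in well-stoppered flasks. You will also see any drift directly by comparing the standards' raw amplitudes between days. The drinks themselves are measured at the same age, so storage does not bias them.

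The signal should not saturate either. At 10 µg/mL, each dye gives a peak absorbance of roughly 0.4–0.5 in a 1 cm cell, comfortably within the linear range. Just choose a dilution that puts the first batch around 5–8 µg/mL, leaving the second at 4–6.4.

The second batch should read about 20% lower for both dyes, giving a ratio near 0.80 within a few hundredths and an unchanged proportion of Carmoisine to Ponceau 4R. Reusing the standards as you describe is fine.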